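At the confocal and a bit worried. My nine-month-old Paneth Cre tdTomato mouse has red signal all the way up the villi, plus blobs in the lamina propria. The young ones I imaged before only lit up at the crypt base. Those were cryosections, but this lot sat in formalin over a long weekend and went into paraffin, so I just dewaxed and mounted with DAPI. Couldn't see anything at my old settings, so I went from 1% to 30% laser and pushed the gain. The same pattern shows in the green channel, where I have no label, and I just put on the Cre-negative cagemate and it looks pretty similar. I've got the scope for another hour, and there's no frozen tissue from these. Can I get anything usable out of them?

Yes, probably, but with antibody staining on another day. What you're seeing is autofluorescence, given the green signal and the Cre-negative cagemate. Paraffin processing largely kills tdTomato fluorescence, and the blobs are probably red cells and macrophages.

Spend ten minutes imaging both mice at identical settings, check that far-red is quieter, then give up the scope.

The protein should still be there. Cut fresh sections, retrieve in pH 6 citrate for 20 minutes, and apply a paraffin-validated rabbit anti-RFP overnight at 4°C, starting around 1:200, followed by a far-red secondary. Include the cagemate, and stain an adjacent section for lysozyme. If signal is weak, try pH 9 retrieval, and if background persists, switch to DAB.

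Stain your young cryosections too before comparing ages, since antibody detection changes sensitivity.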